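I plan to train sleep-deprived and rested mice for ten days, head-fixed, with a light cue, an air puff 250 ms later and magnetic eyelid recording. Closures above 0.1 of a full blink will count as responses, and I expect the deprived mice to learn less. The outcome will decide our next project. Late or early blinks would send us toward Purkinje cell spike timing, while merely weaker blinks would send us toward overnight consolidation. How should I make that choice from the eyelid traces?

A raw latency difference is too little to commit a project to. Anecdotally, a 0.1 threshold also picks up small, random eyelid movements, so check what your latencies represent.

1. Plot each response's amplitude against its latency, by group. Look for differences in size, in timing at equal size, or in both.
2. Fit onset and peak latency as `latency ~ group + (1 | mouse)`, then add each trial's amplitude as a covariate. The adjusted answer should match what you see among large, similarly sized responses. The plot and adjustment are workable, though neither is known to be the best option.
3. Run the detector on stimulus-free stretches with the same threshold, window length and preceding stability requirement. Avoid pre-cue baselines already screened for stillness, which would undercount random movements. For each group, divide this detection rate by the cued rate to approximate the share of false detections. This step matters most when the fits disagree.
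4. If false detections are common, first try a stricter threshold. Its benefit is unproven, so confirm that it removes stimulus-free detections and leaves enough responses from deprived mice.

Why would weaker learning look like altered timing? One plausible guess is that untimed movements make up more of a poor learner's detections and pull its average latency toward theirs. But small movements could also be immature learned responses, in which case adjustment could conceal a real deficit.

If the fits agree, use the ordinary analysis. If they disagree and false detections are rare, keep the unadjusted result. If deprived mice have the larger false share and adjustment narrows the gap, lead with the adjusted result and show both. Pursue spike timing if the selected result supports a timing difference, and choose consolidation if it supports only weaker responses.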